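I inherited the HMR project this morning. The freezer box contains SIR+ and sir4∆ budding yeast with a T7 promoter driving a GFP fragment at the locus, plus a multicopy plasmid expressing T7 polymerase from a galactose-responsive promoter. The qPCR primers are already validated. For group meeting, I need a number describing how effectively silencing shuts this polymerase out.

My first instinct is to keep everything in galactose so that induction speed won't matter. But that would measure long-term escape. The barrier starts strong and leaks with time, and I could understate it by well over tenfold. Brief openings during replication might explain this, although that is unproven.

So I need to control when exposure begins, which means no galactose even in the plates. I'll start three cultures per strain in selective 2% raffinose medium at 30°C, dilute to OD600 0.15, and wait for 0.7. After taking a baseline, I'll add galactose to 2% and freeze cells at 30, 60, 120, 240 and 480 minutes, topping up with warm galactose medium to hold the density.

From random-primed cDNA, I'll compute reporter/control for each strain, then divide mutant by wild type. I expect to present the 120-minute value, labeled as such, if my pilot shows plenty of sir4∆ transcript and little movement in SIR+. I also need a polymerase immunoblot to settle my worry about unequal induction, and polymerase-free controls to reveal background transcription.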